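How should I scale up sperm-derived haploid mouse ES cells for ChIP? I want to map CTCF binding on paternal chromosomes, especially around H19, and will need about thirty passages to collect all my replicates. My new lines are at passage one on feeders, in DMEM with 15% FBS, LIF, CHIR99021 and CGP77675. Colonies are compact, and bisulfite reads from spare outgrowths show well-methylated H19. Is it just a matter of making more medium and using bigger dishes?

**Best answer:** The 15% FBS stands out, because you intend to keep it for thirty passages. It was right for the outgrowths, which fail to passage when started serum-free. With continued serum, though, H19 and the IG-DMR gradually lose methylation even under your inhibitors, and good early reads give no warning. CTCF binds the unmethylated H19 control region, so you could end up mapping a culture artifact.

Change medium now, or by passage two, and never go back. Mix DMEM/F12 and Neurobasal 1:1, then add N2, B27, 2 mM GlutaMAX and penicillin/streptomycin. Carry over the factors you have used since plating, at 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Keep sorting for haploids, and keep the fibroblast feeders, removing them only at harvest.

Serum is the likely culprit, although that is not proven, since the base medium and supplements change too. Confirm your own cells by bisulfite sequencing both regions now and at every ChIP harvest. A genome-wide methylation figure cannot tell you whether imprints survived.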